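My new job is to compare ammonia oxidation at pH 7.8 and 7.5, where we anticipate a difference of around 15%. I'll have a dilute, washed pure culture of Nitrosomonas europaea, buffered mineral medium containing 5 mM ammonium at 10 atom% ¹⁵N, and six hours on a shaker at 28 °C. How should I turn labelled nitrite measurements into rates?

The simplest route is to divide by the initial label fraction. That freezes an input, though, and if it really moves, my answer silently absorbs the movement. In natural water, regenerated ammonium thins the label, and uneven thinning could produce just this size of difference. With a lake sample I'd need to follow the fraction or cross-check by nitrite isotope dilution.

But regeneration has to be appreciable relative to the pool. A thin suspension of washed cells can release only a negligible amount against 5 mM in six hours, so the fraction will hold at both pH values.

I'll use the ordinary calculation, then. I'll sample replicate flasks at zero, two, four and six hours, fit the accumulation of ¹⁵N in nitrite, divide by 0.10, and compare the two rates.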